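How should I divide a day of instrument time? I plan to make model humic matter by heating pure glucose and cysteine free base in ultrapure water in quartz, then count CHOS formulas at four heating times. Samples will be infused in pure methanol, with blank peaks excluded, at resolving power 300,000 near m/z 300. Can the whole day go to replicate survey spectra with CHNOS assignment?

Counting by mass alone raises the question of what else could occupy the same spot, since coincident species get a single label. On gels, a reverse transcriptase's jumps to the wrong template can pass for the intended product because the lengths agree. In natural organic matter, CHOS peaks can harbour P, Cl or F ions, and you would reserve time to look for their losses.

Those elements have to be present, however. Your ingredients contain only C, H, N, O and S, so your search already covers every element your products can contain. Assign as usual, and spend the day on independently heated replicates of all four time points.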